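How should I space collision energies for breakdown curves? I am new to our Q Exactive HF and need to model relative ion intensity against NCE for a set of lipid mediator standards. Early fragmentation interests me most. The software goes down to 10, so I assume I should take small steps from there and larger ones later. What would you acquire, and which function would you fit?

Your small steps probably belong about eight units higher. Mediator spectra on the HF are often nearly constant below NCE 18 or so. Crowding that region repeats one measurement and leaves the real transition thinly covered. The cause is unsettled, so check each compound.

1. Record replicates at 10, 18 and 20. When 10 and 18 match within scatter, skip everything between them. When they differ, add low settings. When 20 matches too, keep climbing until the spectrum changes.

2. Concentrate on the region just past that edge. For an edge near 18, a good set is 10, 18, 20, 22, 24, 27, 32 and 40. If material is plentiful, run 10-60 in unit steps with 15-20 scans apiece.

3. Extract each ion within 5 ppm and divide by the summed intensity of its scan.

4. Leave out points below the edge and fit each ion to a shifted, scaled log-normal:

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

   E is NCE, s is the scale, δ is the shift, and μ and σ govern position and width. Use bounded Levenberg-Marquardt least squares, keeping σ and E+δ positive. Try a grid of starting values and take the lowest Akaike information criterion. You need more than four distinct energies, counting the entire plateau once.

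5. Plot residuals against NCE and inspect both ends for trends. Dense data should generally leave residuals under 0.1, and often under about 0.03.

6. Quote predictions only above the edge. If a fragment already outweighs its precursor on the plateau, call their crossover unresolved. If you need one energy for several fragments, maximize the product of their curves.

Recheck the edge when mass, charge or instrument changes, and do not carry 18 over to QTOF or triple quadrupole voltages.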